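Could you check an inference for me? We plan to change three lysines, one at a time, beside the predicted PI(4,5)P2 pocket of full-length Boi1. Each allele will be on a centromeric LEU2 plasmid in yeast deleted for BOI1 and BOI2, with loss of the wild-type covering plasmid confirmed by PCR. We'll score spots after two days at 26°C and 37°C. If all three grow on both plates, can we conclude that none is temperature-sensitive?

The usual objection would be that a leftover wild-type gene is supporting growth, but your PCR deals with that. I'm more interested in your letting the harshest condition vouch for all the milder ones. That works only if harsher treatment brings nothing but harm. Cells adjust to stress, and an adjustment that is strong at the extreme can conceal a defect that gentler treatment would expose.

Your stress is heat, and the adjustment could be the rise in PI(4,5)P2 that comes with it, which may prop up a weakened binding pocket. Any error would therefore flatter the mutants. You could declare a lysine dispensable when the cell needs it just two degrees below your test.

So no, that conclusion wouldn't follow. Some Boi1 alleles with changes near this pocket grow at 26°C, fail at 35°C and grow fairly well again at 37°C. How often this happens is unknown, and the lipid explanation is unproven, but two endpoints can't establish function between them.

Spot every mutant beside wild type at 26, 30, 35 and 37°C in the first experiment, and measure the real temperature of each incubator. If growth dips and recovers, repeat the series, then take the temperature of poorest growth as restrictive. If you run only the original pair of plates, say that the strains grow at those two temperatures, and leave their temperature sensitivity unresolved.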